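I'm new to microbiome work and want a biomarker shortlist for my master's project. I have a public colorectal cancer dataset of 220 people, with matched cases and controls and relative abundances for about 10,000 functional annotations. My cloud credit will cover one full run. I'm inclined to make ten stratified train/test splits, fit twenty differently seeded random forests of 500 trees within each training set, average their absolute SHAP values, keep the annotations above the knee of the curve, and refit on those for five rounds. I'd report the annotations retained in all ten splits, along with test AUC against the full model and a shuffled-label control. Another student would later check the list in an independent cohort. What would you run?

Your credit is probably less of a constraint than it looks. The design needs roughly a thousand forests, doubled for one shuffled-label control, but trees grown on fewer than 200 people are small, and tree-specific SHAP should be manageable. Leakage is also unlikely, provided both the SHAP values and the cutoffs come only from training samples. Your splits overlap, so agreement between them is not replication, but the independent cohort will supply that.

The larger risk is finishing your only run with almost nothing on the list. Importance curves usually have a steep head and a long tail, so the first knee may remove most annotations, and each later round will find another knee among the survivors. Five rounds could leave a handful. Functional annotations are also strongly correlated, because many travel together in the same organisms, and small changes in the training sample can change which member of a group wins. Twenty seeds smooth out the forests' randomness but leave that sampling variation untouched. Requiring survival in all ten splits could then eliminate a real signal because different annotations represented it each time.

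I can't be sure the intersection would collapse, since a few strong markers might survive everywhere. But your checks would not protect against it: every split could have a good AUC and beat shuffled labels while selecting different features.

With only one run, it is worth asking which untested choice the whole list rests on, and whether an alternative is cheap to record. Here that choice is SHAP, and every forest already supplies Gini importance. Which is more repeatable had to be tested by experiment, as no argument settles it, and the evidence so far is limited. On data like these, SHAP can leave few or no annotations common to all splits, while averaged Gini tends to retain more with much the same accuracy. Not every lab finds this, so treat it as something to verify.

I would drive the five rounds of pruning with Gini averaged across your twenty seeds, keeping the full-model and shuffled-label comparisons. Score the first-round forests with SHAP too, and compare the two sets of selection frequencies on identical splits. Write each round's lists to disk in case the later cuts prove too severe. Report the annotations kept in all ten splits, and leave the independent cohort to judge whether they are real markers.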